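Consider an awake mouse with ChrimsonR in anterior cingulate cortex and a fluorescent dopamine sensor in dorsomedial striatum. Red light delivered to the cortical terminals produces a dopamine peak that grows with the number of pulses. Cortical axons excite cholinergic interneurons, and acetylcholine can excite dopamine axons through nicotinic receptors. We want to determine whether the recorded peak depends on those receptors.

As a simplification, write the baseline peak as B = N + R, where N needs nicotinic receptors and R does not. After treatment, the peak is P = k[(1 − e)N + R]. Here k accounts for rundown and delivery, and e is the fraction of N that the drug eliminates. Dividing gives P/B = k(1 − eN/B).

An unchanged peak therefore means that either N or e is small. Crucially, e need not be the same for different triggers. Intraperitoneal mecamylamine at 10 mg/kg can remove over half of a visual response while leaving this optogenetic response intact. Local delivery removes over half of the optogenetic response, pointing to a small systemic e. Intense drive might overwhelm a partial block, though this is untested.

The procedure follows from the terms.

1. To make e large, put the drug where you stimulate and record, using an optofluid cannula. Load fresh, filtered mecamylamine, 2 µg/µL in sterile saline, into a 10 µL gas-tight syringe on a pump.
2. To obtain B, stimulate twice a minute for about 7.5 minutes. Begin with 625 nm, 5.5 mW, 10 ms pulses, alone and in 20 Hz trains of three and ten. Read peaks within two seconds.
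3. To obtain P, pump 0.06 µL/min for about 10 minutes and repeat. Keep the units equal by z-scoring both recordings together, if at all.
4. To obtain k, infuse saline in the same mouse on a separate, counterbalanced day, making e zero.
5. Compare 100 × P/B between drug and saline at each pulse number.

Because e may remain below one, the surviving signal cannot be equated with R. The derivation also assumes specificity, yet this roughly 10 mM solution may block NMDA receptors. Test whether evoked acetylcholine survives it, and pilot the settings, which have only limited support.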